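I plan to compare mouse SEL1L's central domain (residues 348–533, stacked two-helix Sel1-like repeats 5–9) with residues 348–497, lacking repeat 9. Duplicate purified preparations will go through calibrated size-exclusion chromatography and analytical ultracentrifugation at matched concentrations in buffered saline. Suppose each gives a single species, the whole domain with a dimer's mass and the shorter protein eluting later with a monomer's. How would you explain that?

Ultracentrifugation can determine mass separately from shape, so this is a real change in oligomeric state. From their lengths, I would expect roughly 41 kDa for a dimer of the whole domain and 16–17 kDa for the shortened monomer. Matched concentrations rule out simple dilution as the cause, and agreement between preparations makes a bad batch unlikely.

Could removing repeat 9 have unfolded the rest, destroying dimerisation indirectly? If so, the shorter protein should be expanded or prone to aggregation. An unfolded chain of 150 residues has a hydrodynamic radius of roughly 3.5 nm, compared with about 2 nm when folded and about 3 nm for a compact dimer of the whole domain. It would therefore elute near or ahead of the dimer, while aggregates would appear earlier still or sediment as a broad mixture. You instead have one later-eluting species with a monomer's mass, as expected for a compact protein. That also fits the architecture. Sel1-like repeats are stabilised mainly by contacts with their immediate neighbours, and removing an end repeat leaves four consecutive repeats with their mutual contacts intact. Some fraying at the new terminus is possible, but wholesale misfolding is a poor explanation for these results.

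The straightforward mechanism is that the deleted helices supply an essential part of the interface, either by packing against the partner's surface or by being exchanged between subunits. These measurements do not distinguish those geometries or show that repeat 9 would dimerise alone.

The central domain of SEL1L forms a homodimer in solution, and repeat 9, within residues 498–533, is required to hold it together. Removing it takes away key contacts between subunits and leaves repeats 5–8 as a compact monomer.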